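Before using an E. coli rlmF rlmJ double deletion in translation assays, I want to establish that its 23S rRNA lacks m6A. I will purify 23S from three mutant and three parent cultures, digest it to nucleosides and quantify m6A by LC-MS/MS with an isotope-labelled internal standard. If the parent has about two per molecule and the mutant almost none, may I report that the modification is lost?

Yes, that result would support reporting loss. Absence is ambiguous when it comes from a nanopore caller that also misses the site in normal cells. ELIGOS on RNA002 reads does this at A1618 in one or more wild-type E. coli strains, although reports differ across labs and sequencing users need to check their own parent.

You will be measuring the nucleoside itself against a labelled standard. Digestion removes its sequence surroundings, so m6A from A1618 and from A2030 contributes equally, and no nanopore call is involved.

Run the assay in the usual way. Add the standard equally to every digest, and include a calibration series and an enzyme-only blank. Convert the ratio of unlabelled to labelled peak areas into moles of m6A. Quantify adenosine as well, then multiply the m6A-to-adenosine ratio by the number of adenosines in 23S to obtain residues per molecule. Give the replicate values and your quantification limit.

If the mutant falls near the blank while the parent is near two, report the loss of 23S m6A and start the translation assays.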